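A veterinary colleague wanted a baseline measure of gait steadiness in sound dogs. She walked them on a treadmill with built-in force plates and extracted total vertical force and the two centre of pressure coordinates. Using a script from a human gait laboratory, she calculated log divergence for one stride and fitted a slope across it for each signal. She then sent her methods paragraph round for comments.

Signals recorded together from one walker can finish diverging at very different times. In healthy humans on a treadmill, the initial rise takes approximately 0.5–0.75 stride for vertical force and 1.5–2 strides for sideways centre of pressure. The lengthwise coordinate is slower again, although it repeats with every step, so periodicity is a poor guide.

Her three slopes may therefore describe a rise plus a plateau in one channel and only an early fragment in another. Curves that stop at one stride cannot reveal a later bend. The human timings are themselves approximate and cannot be assumed for dogs.

I recommend recomputing each curve, y, over enough strides to see it settle. She should subtract y(0), divide by the resulting maximum, and note when this scaled curve first reaches 0.1 and 0.9. Fitting the original, unscaled curve between those times gives the exponent.

She should then view each fit, rejecting this rule wherever a slow ascent accounts for most of the height, and see whether modest changes to the cutoffs or curve length alter her conclusions.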